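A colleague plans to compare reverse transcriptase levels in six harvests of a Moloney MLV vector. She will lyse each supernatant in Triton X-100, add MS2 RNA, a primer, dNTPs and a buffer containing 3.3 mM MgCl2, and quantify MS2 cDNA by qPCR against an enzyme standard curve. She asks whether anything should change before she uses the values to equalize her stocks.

The plan is sound. Millimolar ribonucleotides, such as 6.7 mM ATP or CTP, are needed at this magnesium concentration when permeabilized Moloney MLV must efficiently copy its own genome inside the core. Her detergent releases the enzyme, which then copies an added template, and that reaction works without ribonucleotides. She should include the usual medium-only blank and dilute each lysate into the range of the standard curve. She can then run the assay with her existing mix and equalize the stocks by the measured activities.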